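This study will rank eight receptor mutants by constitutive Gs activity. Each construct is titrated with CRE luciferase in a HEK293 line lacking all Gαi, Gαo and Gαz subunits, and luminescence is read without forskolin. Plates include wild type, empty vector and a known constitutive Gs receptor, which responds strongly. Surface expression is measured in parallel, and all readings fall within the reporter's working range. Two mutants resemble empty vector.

We will use the standard analysis, dividing each construct's luminescence by that of vector at equal total DNA and ranking mutants at comparable surface expression. Confidence intervals will come from independent transfections.

A flat CRE response can conceal Gs activity when the receptor also inhibits cyclase through Gi. These cells lack the inhibitory subunits, including Gαz, so that opposition is absent. Additional forskolin levels and Gi blockade are therefore unnecessary. The two vector-like mutants, if adequately expressed, will be reported as having no detectable constitutive Gs activity in this line.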